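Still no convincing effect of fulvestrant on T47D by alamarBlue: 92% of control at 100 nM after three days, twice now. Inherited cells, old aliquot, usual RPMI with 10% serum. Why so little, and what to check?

Most likely three days is too short. Fulvestrant mainly arrests T47D, which often take 36 hours or more to double, and arrested cells keep reducing alamarBlue. The dose is ample, and ordinary serum usually supplies enough oestrogen to see inhibition.

The possibilities, in order, are:

- The assay is hiding the effect. Seed about 2,000 to 3,000 cells per well in a 96-well plate, treat with 1, 10 and 100 nM for six to seven days, and renew drug and medium every two to three days. Keep controls subconfluent, read alamarBlue at one to two hours, then count nuclei or stain with crystal violet.
- The aliquot is weak or has precipitated. Run a fresh DMSO stock beside it, keeping DMSO at 0.1% or less.
- The cells have drifted or aren't T47D. Check mycoplasma and the STR profile.

The quickest way to separate these is 24 hours with old and fresh drug at 100 nM, followed by GREB1 and PGR qPCR or an ERα blot. If both stocks lower these, blame the assay. If only the fresh one does, discard the aliquot. If neither does, or ERα is barely detectable, suspect the cells.

If growth still barely changes, try phenol red-free medium with charcoal-stripped serum, adding 0.1 nM oestradiol with and without fulvestrant. No oestradiol response means it's time for an authenticated, early-passage vial.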